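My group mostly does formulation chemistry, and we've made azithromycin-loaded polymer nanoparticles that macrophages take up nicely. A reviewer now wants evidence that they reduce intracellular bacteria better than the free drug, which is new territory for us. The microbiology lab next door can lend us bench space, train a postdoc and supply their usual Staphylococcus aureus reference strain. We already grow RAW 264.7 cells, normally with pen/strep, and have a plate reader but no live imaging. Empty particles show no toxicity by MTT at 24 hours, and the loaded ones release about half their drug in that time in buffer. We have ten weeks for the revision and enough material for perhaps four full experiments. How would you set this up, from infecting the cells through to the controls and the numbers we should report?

I'd run a gentamicin protection assay with colony counts, comparing particles and free drug at matched total azithromycin doses. Allow three weeks for training and a pilot, four for three independent experiments, and the rest for slippage and writing.

1. Drop pen/strep now, at least two passages ahead, since carryover suppresses infection. Have your neighbours measure the strain's azithromycin and gentamicin MICs, and do infections in their BSL-2 space.

2. Seed 200,000 cells per well in 24-well plates. Next day, add washed log-phase bacteria at an MOI of about 5 for 30 to 60 minutes, and plate the inoculum.

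3. Wash, add gentamicin at 50 µg/mL for an hour, then wash again and lyse baseline wells. Keep the others in about 5 to 10 µg/mL. Optimise this without particles, lowering the MOI if cells die overnight.

4. Treat triplicate wells with vehicle, free drug, loaded particles, empty particles, and empty particles plus free drug, which tests whether encapsulation matters. Start at 1, 5 and 25 times the MIC, narrowing after the pilot.

5. At 24 hours, wash three times, lyse in 0.1% Triton X-100 and plate tenfold dilutions on tryptic soy agar. Plate supernatants to check for extracellular growth, and spike bacteria into uninfected, particle-treated lysate to check that drug carryover doesn't suppress colonies.

6. Measure LDH release or cell counts in parallel infected wells, because losing macrophages mimics antibacterial activity and your MTT doesn't cover this.

Report log10 CFU per well, change from baseline, the detection limit and host viability. Give the particle versus free drug difference with its 95% confidence interval, using ANOVA blocked by experiment, with n of three. Azithromycin is mainly bacteriostatic, so claim killing only below baseline.

Free azithromycin already accumulates strongly in macrophages, so continuous exposure may give a tie. Include a two to four hour pulse followed by washout from the outset, since sustained release is likeliest to help there.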